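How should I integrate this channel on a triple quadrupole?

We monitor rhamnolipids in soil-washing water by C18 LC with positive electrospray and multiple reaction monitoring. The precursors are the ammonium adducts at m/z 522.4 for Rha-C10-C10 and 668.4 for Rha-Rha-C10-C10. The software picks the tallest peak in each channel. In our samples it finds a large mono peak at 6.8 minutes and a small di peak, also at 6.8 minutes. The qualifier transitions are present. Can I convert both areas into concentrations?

Best answer: Hold back the di-rhamnolipid concentration, because that signal has no retention time of its own. Mono-rhamnolipids can apparently pick up rhamnose during electrospray. This would happen before the first quadrupole, so the product could pass both precursor selection and your qualifier transitions. Even accurate mass would not distinguish it.

First, inject mono and di standards separately, recording both channels throughout the gradient. The di-rhamnolipid normally elutes earlier, and a narrow acquisition window could miss it. If the standards do not separate, improve the gradient before interpreting retention.

Next, overlay the sample channels. A separate peak at the di standard's time can be integrated as usual. A weak response with the apex and shape of the dominant mono peak should provisionally be attributed to the mono-rhamnolipid. Do not dismiss the large peak as a fragment of the small one. The same behavior in other congeners and on a second separation adds confidence.

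Then test the direction, since real di-rhamnolipids can lose sugar and appear in the mono channel. See which standard elutes at 6.8 minutes, and whether pure mono standard at your sample's concentration produces a response in the di channel there. This check is important because the addition mechanism is inferred and nobody has established how common it is across instruments. No area ratio serves as a cutoff.

Dilution should in principle reduce a two-molecule product disproportionately, but that is only supporting evidence. A gentler cone voltage settles nothing, as it may preserve real parents and source products alike.

Finally, check the accepted compound's chains with a product ion scan. A loss of nominal mass 170 indicates a terminal saturated C10 unit, and subtraction gives the other chain. If the standards support the mono assignment, quantify that compound, flag the coeluting response as a probable source artifact, and report the di-rhamnolipid as not detected unless it has its own peak.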